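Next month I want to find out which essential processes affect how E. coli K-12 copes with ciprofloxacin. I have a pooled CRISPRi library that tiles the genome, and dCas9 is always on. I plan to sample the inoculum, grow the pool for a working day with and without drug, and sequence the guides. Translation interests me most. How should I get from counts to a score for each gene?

A quick gene table could report that ribosomes don't matter, when their strong guides had merely vanished from both flasks. That dropout is known in S. aureus RN4220 with constitutive dCas9. There, mildly repressing template-strand guides persist and, for many ribosomal genes, raise relative fitness under several bactericidal drugs. For my E. coli it is a risk to check, and a shift could go either way.

So I need the inoculum and both endpoints split by strand. Coding-strand guides stay my default. Where an essential gene's coding-strand guides have under 10 reads in both flasks, I'll score its template-strand guides alone and mark them as partial knockdowns. I'll compare their normalized log2(drug/untreated) values with those of intergenic guides. I mustn't use template-strand guides as controls, since any response of theirs would skew my baseline.

A flat score will leave the gene unresolved, because repression may be too slight. A rise could be protection, or slow growers losing less ground in a pool that doubled fewer times. For those hits, I'll rebuild one or two strains and count colonies with and without ciprofloxacin beside a non-targeting control.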